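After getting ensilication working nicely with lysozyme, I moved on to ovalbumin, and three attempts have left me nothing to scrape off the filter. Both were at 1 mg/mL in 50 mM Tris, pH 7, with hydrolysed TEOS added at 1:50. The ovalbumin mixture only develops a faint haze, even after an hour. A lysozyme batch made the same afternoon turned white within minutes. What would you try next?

I'd replace the Tris with 50 mM glycine at pH 7.4. The likely problem is charge. Lysozyme (pI about 11) is positive at pH 7, so it attracts and flocculates negatively charged silica. Ovalbumin (pI about 4.6) is negative and repels it. Your lysozyme control shows that the TEOS is fine.

Glycine can give nearly complete capture of mildly acidic proteins, but is less certain at ovalbumin's pI. Compare it in 1 mL trials with Tris and Tris plus 20 mM calcium chloride, including protein-free blanks. Add TEOS at 1:50 as before and check the pH, as glycine barely buffers here. Spin after an hour, run the supernatants on a gel beside the input, and scale up whichever removes most of the band. A white solid doesn't prove capture: magnesium chloride, for example, can give precipitate while leaving most protein behind.

Also spin some of your hazy mixture at about 15,000 g for 15 minutes. If most of the ovalbumin pellets, the particles were just passing through the filter, and you can collect them by centrifugation.

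If capture stays poor, mix in polyallylamine or branched polyethyleneimine, adjusted to pH 7, at 0, 0.05, 0.2 and 0.5 mg/mL before the TEOS. Spin after 20 minutes and choose the lowest effective dose by gel, since these polymers precipitate silica on their own and can upset colorimetric assays.

If you need to avoid polymers, try MES at pH 5.5 to 6 to reduce the repulsion, and allow several hours. Failing that, entrap it in a bulk sol-gel, then dry and grind it, which depends much less on charge.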